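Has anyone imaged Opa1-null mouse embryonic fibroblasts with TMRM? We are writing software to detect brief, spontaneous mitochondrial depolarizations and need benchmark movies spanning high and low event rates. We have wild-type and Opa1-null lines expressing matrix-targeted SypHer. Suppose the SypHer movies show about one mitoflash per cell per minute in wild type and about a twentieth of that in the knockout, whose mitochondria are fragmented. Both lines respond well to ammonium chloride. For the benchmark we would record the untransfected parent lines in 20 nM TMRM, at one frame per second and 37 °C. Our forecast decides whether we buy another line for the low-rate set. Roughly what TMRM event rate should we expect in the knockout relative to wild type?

Your twentyfold difference comes from SypHer, which reports matrix pH, whereas the benchmark will report membrane potential. In wild type, an alkaline flash normally accompanies a brief depolarization, so the tempting forecast is that TMRM events will also fall twentyfold.

If the knockout turned out to flicker just as often as wild type, how would that happen? The voltage drop comes first, and the flash arises as the respiratory chain responds by pumping protons out faster. Losing Opa1 disrupts cristae and impairs respiratory chain organization, so it could remove that response while leaving the trigger intact. The mitochondria would keep depolarizing, with SypHer missing most of the events.

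I think that is likely, because it follows directly from what Opa1 does at the inner membrane, though results differ between labs on whether flashes can be lost while depolarizations continue. Your ammonium chloride response does not argue against it. It shows that the sensor can report an imposed pH change, but says nothing about whether these mitochondria can generate one. For TMRM events to fall twentyfold, Opa1 would have to be needed for the trigger itself. Fusion pores could provide such a link, but isolated mitochondria can flicker without a fusion partner.

Fragmentation will affect counting, though in both directions. Each event covers less area and is easier to miss, while each cell contains more electrically independent units. A lower resting potential may dim the knockout, but should leave sizable drops visible. At 20 nM, TMRM should be essentially nonquenching, and one frame per second should catch events lasting several seconds in either line. None of these is a good reason to expect a twentyfold gap.

My forecast is a TMRM rate per cell roughly equal to wild type, within about two- or threefold, so I would budget for another source of low-rate movies. Before placing the order, record both parent lines in one session and count events by eye, independently of your software. I am fairly confident the knockout will be well above a twentieth, though less sure of the exact ratio.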